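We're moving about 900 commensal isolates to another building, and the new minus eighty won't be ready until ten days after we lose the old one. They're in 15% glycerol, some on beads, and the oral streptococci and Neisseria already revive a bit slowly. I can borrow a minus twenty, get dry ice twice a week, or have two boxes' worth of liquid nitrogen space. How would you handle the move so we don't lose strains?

I'd keep the whole collection on dry ice and use the liquid nitrogen for duplicates of the most vulnerable strains. Dry ice sits at about minus 78, so ten days is fine provided it never runs out. Skip the minus twenty, where 15% glycerol stocks lose viability much faster, particularly Neisseria and fastidious streptococci. Do ask about spare minus eighty space or a rental first, since you only need room for about a dozen boxes and either would save the topping up.

Before the move, make fresh stocks of the slow revivers and anything irreplaceable. Harvest young plate growth, around 18 to 24 hours in 5% CO2, into a dense suspension in broth with 15 to 20% glycerol, and check that a frozen sample revives. Two boxes hold 160 to 200 vials. Use cryovials rated for nitrogen, ideally in the vapour phase. If time is short, put the originals of those strains there instead.

Split the rest between two thick-walled, precooled chests, with dry ice below, around and especially above the boxes. Start with 25 to 30 kg each, budget roughly 5 kg per chest per day, and fill the headspace with foam. Run a loaded trial with dummy boxes over your longest delivery gap, and order enough to survive one missed delivery. Have a named person check daily, including weekends, with an alarmed probe beside the top box.

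Tighten the caps and bag the boxes, since CO2 can enter vials and acidify them. Keep the chests vented and in a well-ventilated space, never a cold room or closed car. Photograph the box layouts beforehand and transfer one box at a time, as bead vials warm particularly quickly.

Book dry ice for an extra week in case installation slips, and let the new freezer hold temperature for 48 hours before loading. Then revive 20 to 30 strains, favouring the fragile ones, and keep the nitrogen duplicates as your permanent backup.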